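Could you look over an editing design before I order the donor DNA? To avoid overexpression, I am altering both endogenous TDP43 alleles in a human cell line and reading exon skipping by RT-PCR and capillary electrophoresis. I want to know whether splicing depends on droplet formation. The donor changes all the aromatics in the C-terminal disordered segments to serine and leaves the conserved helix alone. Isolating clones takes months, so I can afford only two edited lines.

Redesign the donor to change only the phenylalanines in those segments to serine, and use your second line to replace only the two flanking tryptophans. Those tryptophans support exon skipping by an unknown mechanism, although droplets form without them. Your current donor removes them, so you could blame their loss on condensation. Neither an intact helix nor expression from the native locus separates the two effects. The phenylalanine substitution is enough to block condensation, and it largely preserves splicing.

Measure nuclear TDP43 in each clone, since editing does not guarantee equal abundance, and compare condensation at matched concentrations. Check purified full-length protein too, with and without RNA, up to and beyond the physiological level of roughly 5 micromolar.

For several target exons, calculate skipped product divided by skipped plus included product, in molar terms, against unedited and TDP43-depleted controls. Native targets may show milder defects than reporters. If the phenylalanine line splices well without condensing, visible droplets are unnecessary for those exons. The evidence comes from one cell line, so verify both properties in yours.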